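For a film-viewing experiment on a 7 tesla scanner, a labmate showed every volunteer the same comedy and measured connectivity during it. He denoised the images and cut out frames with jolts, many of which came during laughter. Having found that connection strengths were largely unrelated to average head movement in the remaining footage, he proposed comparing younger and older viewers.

The jolts were cut before movement was averaged, so frequent laughers can look still despite losing much of the film. Their connectivity may be noisier or biased. He should also correlate every connection, across viewers, with frames removed and proportion retained, which are equivalent here. For these and mean motion, he should shuffle values between viewers and aim for the conventional overlap of more than 95% between observed and shuffled correlation densities. Any failure means revisiting denoising or exclusions, then repeating every check before comparing ages.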